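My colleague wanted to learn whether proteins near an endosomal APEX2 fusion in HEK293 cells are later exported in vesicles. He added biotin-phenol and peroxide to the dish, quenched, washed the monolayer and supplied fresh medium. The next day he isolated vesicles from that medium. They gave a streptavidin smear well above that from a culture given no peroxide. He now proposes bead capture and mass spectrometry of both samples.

His plan is sound. Labelling on the dish causes trouble when the targets are vesicles already floating in conditioned medium, which can escape biotinylation and should be pelleted beforehand. Here, the vesicles came from fresh medium supplied after the reaction. Their proteins were tagged inside cells and carried the biotin out with them, so no reaction had to occur in dilute vesicles. Labelling a pellet would answer a different question, namely what accompanies the fusion after release. He should go ahead with capture and mass spectrometry, processing his control in parallel.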